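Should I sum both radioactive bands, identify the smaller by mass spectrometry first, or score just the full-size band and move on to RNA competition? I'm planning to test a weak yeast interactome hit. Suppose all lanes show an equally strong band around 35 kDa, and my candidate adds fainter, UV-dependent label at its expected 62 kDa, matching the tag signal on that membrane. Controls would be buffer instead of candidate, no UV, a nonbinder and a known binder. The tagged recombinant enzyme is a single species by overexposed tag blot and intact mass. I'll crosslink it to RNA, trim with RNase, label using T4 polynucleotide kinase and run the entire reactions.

The 35 kDa band is as strong with buffer as with candidate, and it appears without UV. It therefore comes from something common to the reactions and does not require crosslinking. T4 polynucleotide kinase has a subunit of about that size, handles the radioactive ATP, and reaches the gel because the entire reactions are loaded. It is the likely source, although the argument needs only that the band exists without the candidate.

A positive signal at 62 kDa could have other origins. The candidate is an enzyme and might take up phosphate itself, but that would also label it without UV. Direct photocrosslinking of radioactive ATP is excluded by the order of steps, since label arrives after irradiation. A crosslinked reagent or resistant RNA product would appear in the buffer lane. A comigrating contaminant is unlikely given the single intact mass and the match to the tag signal on the same membrane. Incidental crosslinking to nearby RNA remains possible for a faint band, but the nonbinder measures that background, and competition is the appropriate next test of whether the binding is selective.

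A weak or absent 62 kDa signal could mislead if most of the binding belonged to a cleaved domain running lower down. The overexposed blot shows no tagged fragment, however, and intact mass gives no sign of an untagged one. Cleavage during the reaction would put extra, UV-dependent label in the candidate lane, whereas the lower band is equal throughout. A trace could hide beneath it, but would not undo the full-size result. Failed crosslinking or labeling would be exposed by the known binder.

Summing the bands would add a large constant and its noise to a small signal, making real competition look like little change. Mass spectrometry would probably name a reagent added on purpose, and no identification would alter how the candidate is scored.

Score just the 62 kDa band against the planned controls and move on to RNA competition.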